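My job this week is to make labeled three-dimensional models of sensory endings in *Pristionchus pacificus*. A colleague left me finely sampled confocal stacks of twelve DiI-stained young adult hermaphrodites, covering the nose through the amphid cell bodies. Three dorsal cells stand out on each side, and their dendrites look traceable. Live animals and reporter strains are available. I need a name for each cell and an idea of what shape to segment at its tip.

Most people would start by writing ASK, ADL, ASI along the row, as in *Caenorhabditis elegans*. That would probably give me three wrong names. Here the putative ADF fills and ASI does not, so the pattern survives with different members. I would expect one cilium on the front cell and might trim away real structure. I will settle the identities before drawing anything.

1. I will find ADL from its axon, my strongest evidence. It stays out of the amphid commissure, joins the nerve ring laterally and divides into dorsal and ventral branches. It should lead to the rear cell. A single cilium will not put me off, even though *C. elegans* ADL has two.
2. I will stain fresh adults with DiO alongside DiI. Only ADL and the more ventral ASJ should take up DiO. Working forward, I can then assign ADL (AM2), ASK (AM4) and ADF (AM9).
3. I will check reporters characterized in this species. *Ppa-odr-7* should mark the front cell plus the more ventral AWC, and *Ppa-odr-3* should mark the middle cell plus the putative AWA.
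4. Only then will I segment. ASK and ADL should each have one cilium. For ADF, I will look for a large, irregular bulb about 14 µm behind the nose tip, with two cilia extending forward into the channel. I will calibrate that distance on my first few stacks.

Tightly bundled cilia may look single, so I will mark unresolved pairs as such. Two cilia alone would not prove ADF either, since the non-filling putative AWA has two. I will also avoid naming cells by channel position or sheath entry order, which can vary between sides.

The ultrastructural evidence is thin. ADL is well supported, but ADF is named mostly for its ending, so my labels will say "putative" and imply no function. If dauers arrive later, I will map them afresh.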